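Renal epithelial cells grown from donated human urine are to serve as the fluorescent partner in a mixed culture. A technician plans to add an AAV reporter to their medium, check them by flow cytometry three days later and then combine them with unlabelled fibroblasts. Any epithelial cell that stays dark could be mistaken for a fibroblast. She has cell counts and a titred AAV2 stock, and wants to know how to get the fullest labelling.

A cell glows only after vector reaches it, enters and delivers its genome to the nucleus. Monolayers expose every cell, so with dose, cassette and timing fixed, differences between serotypes point to capsid-dependent delivery. In human renal epithelium, AAV6 can label nearly everything, while AAV2 and AAV9 leave most cells dark. Therefore, start with AAV6 before increasing dose or incubation time. Evidence is limited, so confirm this in urine-derived cells: apply matched AAV6 and AAV2 reporters at 100,000 genomes per cell, and compare live positive fractions at 72 hours against untreated cells.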